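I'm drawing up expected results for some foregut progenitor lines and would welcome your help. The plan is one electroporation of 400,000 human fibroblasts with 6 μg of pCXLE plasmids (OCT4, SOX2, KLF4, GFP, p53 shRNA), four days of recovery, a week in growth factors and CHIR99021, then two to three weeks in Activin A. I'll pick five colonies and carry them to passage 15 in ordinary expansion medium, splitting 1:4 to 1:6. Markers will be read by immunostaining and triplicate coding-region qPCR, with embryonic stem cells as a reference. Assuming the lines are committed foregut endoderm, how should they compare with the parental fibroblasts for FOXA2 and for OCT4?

pCXLE plasmids are oriP/EBNA1 episomes. They supply a burst of reprogramming factors, but replicate and segregate imperfectly, so dividing cells progressively lose them without selection. CHIR99021 and Activin A steer the responsive cells towards endoderm, whose identity is then maintained by endogenous factors, including FOXA2. Endogenous OCT4 is off in both fibroblasts and committed foregut.

Coding-region primers would also detect plasmid OCT4, so it is reasonable to ask whether any vector will remain. Fifteen passages at 1:4 to 1:6 amount to roughly 30 to 40 doublings, on top of about a month of conversion. After a single electroporation, with no drug selection or pluripotency conditions favouring retention, that should leave little or no expression. An occasional clone can retain or integrate a plasmid, but it would stand out as an exception among your five and is unlikely to set the overall pattern.

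You should therefore expect FOXA2 to be strongly increased over the parental fibroblasts, with nuclear staining in most cells. The transcript increase may span orders of magnitude, although the exact figure will mean little because the fibroblast baseline is near the detection limit. OCT4 should be about the same as in the fibroblasts, with no specific nuclear staining and qPCR signal at or near background, far below the embryonic stem cells. In your table, enter the lines as FOXA2-positive and OCT4-negative, and the fibroblasts as negative for both.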